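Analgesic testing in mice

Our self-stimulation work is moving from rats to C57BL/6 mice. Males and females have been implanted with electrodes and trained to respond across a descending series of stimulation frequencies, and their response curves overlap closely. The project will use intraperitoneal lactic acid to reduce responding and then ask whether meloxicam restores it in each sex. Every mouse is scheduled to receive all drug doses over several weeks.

Most people would first take a published acid concentration and give it to every mouse. However, equal baselines can conceal unequal sensitivity. Female Fischer 344 rats need about 1.8% for the loss of maximal rate that males show at 5.4%. One exposure to 5.4% can almost abolish female responding, with recovery still incomplete after two weeks. Evidence on that persistence is sparse, and sex differences vary between laboratories, so measure what your mice need without borrowing the rat concentrations or ratio.

1. Fit sigmoid curves to obtain maximal rate (Rmax) and the frequency giving half of it (EF50). Require both to remain within 15% of their means for five sessions, so that drift cannot pass for an acid effect.
2. Pilot ascending concentrations in a few mice of each sex, at a fixed volume per body weight. Starting low protects the more sensitive animals.
3. For each session, calculate Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression. Inspect both, since Rmax can fall while EF50 holds steady.
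4. Select a concentration for each sex that gives a similar, partial Rmax loss. This is the decisive step. A shared strong solution may harm one sex, while a shared weak one can make the drug seem selective for the less affected sex.
5. Retest a mouse only after it regains its original baseline. An animal that starts the day depressed can show a deceptively small change.
6. Counterbalance treatment order to spread any order effects. Include ketoprofen at an approved mouse dose to establish that the depression is reversible.
7. Analyze males and females separately, because different concentrations confound the comparison. Report acid strength with efficacy, since a drug can overcome a mild challenge and fail against a stronger one. Matched behavior does not establish equal pain or inflammation.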